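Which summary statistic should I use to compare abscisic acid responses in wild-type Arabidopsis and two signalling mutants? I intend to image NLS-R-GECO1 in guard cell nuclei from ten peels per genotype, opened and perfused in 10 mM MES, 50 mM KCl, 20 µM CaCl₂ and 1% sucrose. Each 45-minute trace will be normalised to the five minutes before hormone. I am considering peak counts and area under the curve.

Both depend on those first five minutes, when your cells are untreated only in the sense that they haven't had hormone. A reference exposed to something with a similar effect can shrink a difference or even reverse it. In tumour clusters, for example, an added kinase can promote detachment yet appear to suppress it when judged against nonexpressing neighbours. They detach even more, possibly under the expressing cells' influence.

Your exposure is the buffer. Activity caused by it would raise F₀, reducing amplitudes and areas, while adding unrelated peaks to every genotype. A mutant with a weak hormone response could pass as normal, and because true responses are irregular too, you would struggle to filter the background out afterwards.

So change the recording first. Even with 50 mM KCl, 20 µM CaCl₂ drives nuclear fluctuations big enough to score. Keep it for the three-hour opening, but omit it from the baseline and hormone solutions, and verify that vehicle traces are flat and wild type responds. Then calculate (F − F₀)/F₀, count rises and falls of at least 0.5 after checking that threshold against your noise, and report the area alongside.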